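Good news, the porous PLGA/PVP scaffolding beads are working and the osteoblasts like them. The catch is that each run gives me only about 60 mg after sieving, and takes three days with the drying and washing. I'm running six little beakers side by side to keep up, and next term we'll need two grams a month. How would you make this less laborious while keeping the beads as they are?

I'd replace the six beakers with one stirred vessel, scaling the bath in proportion to the polymer solution. Keep the polymer concentration, PVP fraction, PVA concentration and temperature the same. The ratio of bath to solvent matters most, because it sets how quickly the droplets harden, and adding more polymer solution to the same bath can cost you the pores. In a single dichloromethane emulsion, extra bath can shrink them too, and the window can be narrow, so measure both volumes and keep the ratio that works for you.

Try three times one beaker's volume first, then ten times. At your present yield that gives about 600 mg, so one run a week covers next term. If the 60 mg is from all six beakers together, you'll need to go on to about sixty times. Use a wide vessel with an overhead stirrer and baffles, and adjust the speed by checking droplet size under a microscope, since the same rpm won't give the same beads. Keep the addition time similar, too. A deeper bath loses solvent more slowly, so allow longer and confirm that the beads are hard before collecting them.

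Before scaling, weigh what you discard at the sieve. If most of the polymer ends up at the wrong size, tuning the stirring could cut the number of runs considerably. If the spread stays broad, feeding the solution by syringe pump through a needle into flowing PVA gives more uniform beads, though it takes some setting up.

For the handling, wet-sieve straight after hardening and wash the beads in a mesh basket, so that each water change takes seconds. Keep the washing time and temperature as they are, since both can affect the pores, and dry only the fraction you want. Store it desiccated at −20 °C, letting vials warm before opening, and you can start building next term's stock now.

Compare the first large batch with your current beads for size, surface and cross-section by SEM, and osteoblast attachment. If the pores change, drop back to the largest scale that matched and run two or three vessels, pooling them for washing and drying.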